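Mouse blood progenitors multiply when given a signalling protein on lipid-protein nanodisks, and a hasty reader awards the protein all the growth. But empty disks can raise cell numbers too, by an unknown route. A comparison with buffer lumps the two contributions together.

The same reader sees flies redistribute their daily activity when an enzyme is overexpressed in clock cells, and declares a new function. Unrelated proteins can do that as well, perhaps by straining protein upkeep. Each time, the control is missing the general load along with the special feature.

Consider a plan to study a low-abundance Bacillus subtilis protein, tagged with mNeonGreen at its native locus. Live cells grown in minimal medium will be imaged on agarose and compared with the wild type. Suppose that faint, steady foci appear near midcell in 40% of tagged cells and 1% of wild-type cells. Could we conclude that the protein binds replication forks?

Wild-type cells correspond to the buffer wells and the parental flies. They carry no fluorescent protein, so any spots due to the tag would inflate our estimate of binding, or supply all of it.

In E. coli, unfused Venus from a low-copy gene's promoter can give steady, fork-like foci in about 30% of cells, despite a nearly blank untagged control. Findings vary between laboratories even there. With another species and fluorophore, we have a suspicion to test, and no number to subtract.

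So make our empty disk: mNeonGreen alone, under the target's transcription and translation signals. Compare brightness and growth, then score both strains over independent experiments. Detectable fork binding should give an excess that falls away in cells confirmed not to be replicating. Calibrate with Bacillus replisome subunits of known stoichiometry. If the fusion merely matches the free tag, report no binding detected at that limit.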